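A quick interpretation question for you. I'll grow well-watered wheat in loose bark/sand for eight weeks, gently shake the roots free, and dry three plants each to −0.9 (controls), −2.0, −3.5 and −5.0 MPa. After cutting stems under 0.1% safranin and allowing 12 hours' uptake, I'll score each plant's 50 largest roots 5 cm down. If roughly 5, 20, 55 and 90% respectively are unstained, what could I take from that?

Let's trace what turns a root red. We cut the stem under dye, and the dehydrated root tissue draws solution down through the crown and any open xylem. An unstained root therefore lacks either a pull or a continuous path.

Suppose drying caused no blockage at all. We would expect the drier roots to stain at least as well as the controls, because they have a larger water deficit to fill. Could handling damage or weak uptake explain the blanks? Our controls were shaken the same way and have the weakest pull, yet 95% stain, so those causes account for only about five percentage points.

We should also ask whether blockage in the stem or crown could keep dye from sound roots. It could contribute at the driest levels, but cutting near the base leaves a short path with many interconnected bundles, and 12 hours allows even slow flow to arrive. Conversely, that soak might refill some embolised vessels. This would make us underestimate the damage, and with 90% unstained at the dry end, it clearly isn't erasing the signal.

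We can reasonably conclude that drying progressively stops the large roots conducting, most likely through embolism, with half affected at roughly −3.3 MPa and most by −5.0 MPa. That midpoint describes the proportion of large roots without a working connection at 5 cm. It isn't a 50% loss of hydraulic conductance, since a partly blocked root can still stain, and it doesn't cover the fine roots.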